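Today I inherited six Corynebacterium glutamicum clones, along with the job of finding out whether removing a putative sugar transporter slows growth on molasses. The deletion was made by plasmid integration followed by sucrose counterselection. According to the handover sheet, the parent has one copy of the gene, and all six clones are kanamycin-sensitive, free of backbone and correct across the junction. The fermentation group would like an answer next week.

If I hurry, I could call this transporter unimportant while my cells still make it. Those records cannot exclude a copy acquired elsewhere during construction. That has been briefly noted with pMAD in Bacillus subtilis, though I don't know whether it happens here. I'll order two primers unique to the transporter, both within the deleted stretch. The parent should amplify, water should not, and every clone should yield an unrelated control product. Only clones without the transporter band will enter the fermenters. Any still positive after restreaking and fresh extraction will be discarded.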